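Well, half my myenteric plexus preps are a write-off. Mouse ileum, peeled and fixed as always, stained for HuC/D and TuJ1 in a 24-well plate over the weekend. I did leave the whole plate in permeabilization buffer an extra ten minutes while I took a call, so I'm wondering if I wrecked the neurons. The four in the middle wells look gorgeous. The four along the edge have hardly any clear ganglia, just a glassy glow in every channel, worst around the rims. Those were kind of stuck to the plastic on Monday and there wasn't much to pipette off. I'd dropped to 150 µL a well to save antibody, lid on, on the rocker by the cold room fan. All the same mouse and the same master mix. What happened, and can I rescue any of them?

The edge wells dried out. Tissue stuck to the plastic, little liquid left and a glassy glow in every channel are the classic signs. A volume of 150 µL barely covers a well that size, rocking leaves the tissue exposed, and the fan speeds evaporation at the plate's edge. The extra ten minutes of permeabilization isn't to blame, since your gorgeous middle preps got it too.

Drying damage is mostly permanent, but a rescue attempt is cheap. Cover any stuck preps with PBS and let them loosen without pulling, then wash in PBS with 0.3% Triton for a day or two at 4 °C with several changes. Check the centers on the confocal, where optical sectioning may reveal usable ganglia. If they're distinct but faint, reblock and restain, with HuC/D in far-red, where autofluorescence is usually lower. If they're still glassy, let them go. Either way, I'd take counts and intensities only from the four good preps, since drying distorts both area and staining. As all eight came from one mouse, you haven't lost a biological replicate.

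Next time, use 300 to 400 µL in the inner wells, fill the unused ones with water, wrap the plate in Parafilm, and put it in a closed box with wet towels away from the fan. To save antibody, use 150 to 200 µL in capped 0.5 mL tubes or a sealed 48-well plate. Before leaving, watch one full tilt of the rocker to make sure the tissue stays submerged.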